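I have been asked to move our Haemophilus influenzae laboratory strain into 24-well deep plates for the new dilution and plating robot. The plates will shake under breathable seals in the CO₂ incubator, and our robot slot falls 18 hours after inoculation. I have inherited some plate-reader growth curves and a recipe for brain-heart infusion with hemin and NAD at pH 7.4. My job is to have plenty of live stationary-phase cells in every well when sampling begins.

What I need is survival at hour 18, and absorbance curves cannot show that because they register dead cells as well. The bacteria will acidify a well just as they do a tube, so copying the recipe probably leaves too little base to absorb their waste. This species grows well from pH 9.0, which in tubes should give around four times the overnight viable count of pH 7.5. Testing only a few tenths either side of neutral would miss that.

I will therefore assign rows to pH 7.5, 8.5 and 9.0. I will adjust cooled, autoclaved broth with NaOH, filter it, and add 10 µg/ml hemin and 2 µg/ml NAD right before giving each well the same inoculum, since NAD keeps poorly in alkali. I must leave ornithine out, because strains that decarboxylate it drive the pH up and can crash.

On three different days, I will check final pH and plate at the robot slot. CFU/ml equals colonies × dilution factor ÷ ml plated. Gas exchange differs in plates, so although I expect 9.0 to win, the counts will decide.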